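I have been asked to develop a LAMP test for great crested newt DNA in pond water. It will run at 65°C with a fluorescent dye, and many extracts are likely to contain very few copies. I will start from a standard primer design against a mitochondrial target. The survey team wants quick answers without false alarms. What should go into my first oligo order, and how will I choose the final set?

I should order the original FIP and BIP along with pairs whose F1c and B1c stems are both trimmed from the 5′ end to 18, 16, 14 and 12 nt. More standard designs would only sample stems of 20-22 nt at Tm 60-65°C, and shorter ones are often faster or cleaner. Going to 16-18 nt takes roughly a quarter off the time to threshold, though it can leave background.

That benefit is known for a single gene, using thousands of plasmid copies in a mix with guanidine. What trimming does to the detection limit hasn't been established, so pond water needs its own comparison.

First I'll calculate each stem's own nearest-neighbor Tm, giving most attention to 12-17 nt stems above 45°C. F2, B2, the other primers, the mix and the temperature will stay as they are. I can't pick one length in advance, because the optimum varies by set and certain lengths can even add background.

Next I'll follow replicate positives and four no-template controls for every pair, including the original, for 90 minutes. My candidate is the fastest pair whose worst control stays essentially flat. If all have background, I'll try stems at Tm 35-40°C, knowing that amplification can slow badly near 10 nt.

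Then comes the test that matters for scarce DNA. The candidate and the original each get three strong positives, eight negatives and eight replicates at the lowest input the original usually detects. I'll run the low-copy products on a gel, since background can pass for detection. True products give ladders, while false ones tend to smear.

If the candidate is faster or cleaner and detects as often, I'll confirm it with 20 negatives and a replicated dilution series in pond extract. Otherwise I'll keep the original if it is adequate, or move to another target site.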